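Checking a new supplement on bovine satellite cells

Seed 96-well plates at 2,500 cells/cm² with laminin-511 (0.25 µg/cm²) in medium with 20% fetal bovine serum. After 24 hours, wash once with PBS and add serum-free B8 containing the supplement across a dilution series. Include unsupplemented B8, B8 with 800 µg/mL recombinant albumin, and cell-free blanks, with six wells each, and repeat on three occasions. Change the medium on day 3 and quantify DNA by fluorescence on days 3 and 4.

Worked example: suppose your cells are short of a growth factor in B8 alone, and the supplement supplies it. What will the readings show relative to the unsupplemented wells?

I start with roughly 800 cells per well, all attached in serum before treatment, so later differences should reflect growth and survival. DNA fluorescence follows cell number fairly directly, without depending on metabolic activity.

Could leftover serum hide the deficiency? One wash leaves some adsorbed protein, and cells already cycling may finish a division. To erase the effect, though, that residue would have to sustain growth for days. A few microlitres left at each exchange gives well under 1% serum, shared by all wells, so I would expect it only to narrow the early gap.

I also wonder whether the best wells could run out of room. Even doubling daily for five days would give roughly 80,000 cells/cm². That could flatten the top of the curve, but it is an optimistic rate for serum-free culture, and crowded wells would still read above factor-starved ones. A labile growth factor might fade before the day 3 change, but that too would reduce the benefit without reversing it.

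I therefore expect blank-subtracted fluorescence to be higher with the supplement than in unsupplemented B8. The lowest doses should sit near the control, with the signal rising to a plateau once the factor stops being limiting. The difference should be visible on day 3 and probably larger on day 4, after fresh medium and further growth. The albumin wells provide a useful benchmark, although the supplement need not match them to be working.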